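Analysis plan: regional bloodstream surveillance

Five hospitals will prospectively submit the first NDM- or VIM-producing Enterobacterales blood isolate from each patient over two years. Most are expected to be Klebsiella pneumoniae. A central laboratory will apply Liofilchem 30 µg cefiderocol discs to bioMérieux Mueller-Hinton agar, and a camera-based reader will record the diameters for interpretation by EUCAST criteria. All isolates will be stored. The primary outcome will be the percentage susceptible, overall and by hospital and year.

A conventional analysis would retest zones within the area of technical uncertainty (ATU) and accept smaller zones as resistant. For these organisms and materials, that can yield a rate about 30 percentage points lower than commercial microdilution gives. About three quarters of isolates below the ATU are expected to be susceptible by the UMIC kit, as are about nine in ten within it. Measuring the diameters by camera does not remove the need for confirmation.

1. Zones will be classed as clearly susceptible, within the ATU or below it. Clearly susceptible zones agree with microdilution and will be accepted.
2. Every isolate in the other two classes will be held as pending and tested by microdilution, in iron-depleted, cation-adjusted Mueller-Hinton broth or a validated commercial equivalent. If few isolates give clearly susceptible zones, we will use microdilution from the start.
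3. Wells will be inoculated at 5 × 10⁵ CFU/mL and incubated in air at 35 ± 1°C for 18 ± 2 hours. E. coli ATCC 25922 will serve as the control.
4. The MIC will be the first well with a button under 1 mm or only faint haze, or will be read as the kit directs. Subject to current EUCAST breakpoints, ≤2 mg/L will be susceptible and anything higher resistant. No isolate will be reclassified without an MIC.
5. The first 20–30 isolates below the ATU will be reviewed together. If several are susceptible by a kit, a few will go for reference MICs, since a kit might read low. We will retain it if they support it and otherwise change to reference microdilution.
6. Percentage susceptibility will be 100 × (clearly disc-susceptible isolates + MIC-susceptible isolates) ÷ all isolates tested, with each isolate counted once.

Interim rates that include unconfirmed disc resistance will be labelled provisional lower estimates. Final rates for each hospital and year will use completed MICs and state the method.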